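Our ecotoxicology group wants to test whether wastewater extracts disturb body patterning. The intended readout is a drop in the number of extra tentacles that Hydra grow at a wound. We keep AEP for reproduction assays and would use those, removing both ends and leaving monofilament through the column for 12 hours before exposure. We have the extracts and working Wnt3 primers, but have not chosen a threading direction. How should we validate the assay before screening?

Most people would first confirm by qPCR that wounding induces Wnt3, then start dosing. Your animals would probably pass that check and still be useless for the screen. AEP, Basel and 105 all upregulate Wnt genes after transverse impalement, but AEP does not go on to form ectopic heads. You cannot measure a decrease from a baseline of zero.

Validate the assay on tentacles instead.

1. Obtain Basel, the best characterized strain for this purpose, or 105. Include your AEP in the pilot, since evidence for the strain difference is thin and your stock is easy to check.
2. Cut off the head and foot immediately before inserting the line. Existing organizers inhibit ectopic heads even when Wnt genes are induced.
3. Pierce the middle of the column crosswise and leave the line for 12 hours. This is the simpler direction for screening. If you thread lengthwise, you must then amputate the oral half, or its regenerating end will suppress aboral heads. AEP probably fails that version too, though this is an inference.
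4. Use crosswise-impaled Basel lacking both ends as the positive control and impaled intact animals as the negative. Add a group with the line withdrawn immediately, which should give fewer tentacles.
5. Let further groups recover in 5 µM iCRT14 or 0.05% DMSO. The TCF inhibitor should lower the count, showing that you can detect suppression.
6. Four days after injury, count ectopic tentacles on each animal, whether they stand alone or belong to a complete head.
7. Set group sizes from the pilot's frequency and spread, then test extracts against matched solvent controls.

If Basel responds and AEP does not, change strains for this screen before spending time on your threading technique. That outcome gives you no reason to drop AEP from your reproduction assays.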